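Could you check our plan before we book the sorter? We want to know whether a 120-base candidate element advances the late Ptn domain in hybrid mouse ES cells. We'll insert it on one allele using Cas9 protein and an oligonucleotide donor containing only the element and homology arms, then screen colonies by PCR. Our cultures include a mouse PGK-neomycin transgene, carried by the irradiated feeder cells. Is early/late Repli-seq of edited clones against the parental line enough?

Most people would begin by comparing independent edited clones with their parent, and that is the right design here.

Mouse PGK becomes a concern when a marker remains integrated beside the element under test. Upstream of Ptn in mouse ES cells, a short mouse PGK cassette can advance timing where a human PGK version causes no detectable shift. For that kind of knock-in, I would suggest a short, terminated human PGK marker plus a cassette-only control, because the ranking may differ among sites and constructs, and even human PGK can advance timing by driving a long gene.

Your transgene is in the feeders' genome. The ES cell chromosome receives only the candidate element, so it has no marker whose effect you could confuse with the element's.

1. Choose two independent clones, sequence across the insertion, and establish which homolog carries it. Confirm that the other copy is intact.
2. Grow replicate cultures of both clones and the parent under matching conditions, on your normal feeders.
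3. Label with BrdU, deplete the feeders at harvest as you normally would, and sort early and late S-phase fractions. Recover and sequence the labeled DNA.
4. Separate reads by strain variants, normalize the libraries, and compute log2(early/late) for each allele in 50-kb windows across the domain.
5. For each clone, take the edited allele minus the unedited allele. Subtract the equivalent parental value to allow for any natural difference between homologs. A positive remainder means earlier replication.
6. If you need to detect a slight advance within very late S phase, add multi-fraction Repli-seq before calling the element inactive.

Book the sorter and keep your feeders and controls as planned. If both clones show an advance larger than the variation among replicates, conclude that the insertion makes this domain replicate earlier.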